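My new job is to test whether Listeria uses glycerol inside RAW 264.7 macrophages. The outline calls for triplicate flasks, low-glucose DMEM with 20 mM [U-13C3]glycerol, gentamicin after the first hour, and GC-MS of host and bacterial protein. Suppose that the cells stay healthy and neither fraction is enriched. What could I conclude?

The label has to get through a host that still has its everyday fuel. One nutrient can curb the uptake of another, so an organism living inside may never encounter what I add. Here even low-glucose DMEM gives the macrophages about 5.5 mM glucose. If that keeps glycerol out, I'd be reporting that Listeria refuses something it was never offered. Two blank fractions would be uninformative.

In J774A.1 cells, 2.5 mM glucose can erase labelling of both partners, probably at uptake. For RAW cells that's only a suspicion, so I'll pilot with and without glucose. I'll grow both sets normally, then wash one at infection into glucose-free medium with 20 mM tracer and 2 mM glutamine. I'll harvest both at about six hours and compare viability and bacterial counts. If glucose is the obstacle, label should appear only in its absence, and I'll adopt that brief withdrawal.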